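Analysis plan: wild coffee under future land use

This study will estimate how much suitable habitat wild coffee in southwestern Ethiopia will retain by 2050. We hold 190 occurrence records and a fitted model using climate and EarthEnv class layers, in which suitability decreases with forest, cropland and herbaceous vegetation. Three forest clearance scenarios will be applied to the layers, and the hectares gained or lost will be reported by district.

Projecting immediately could show clearance creating habitat. These layers mix cover with agreement among source maps, so the negative forest response may merely mark poorly classified places.

Before running scenarios, we will map each pixel's maximum score over all land classes, including unmodelled ones and excluding open water. We will compare this certainty at occurrences and highly suitable pixels with the background distribution. If it is lower, we will withhold estimates of gain and loss until field data or finer independent imagery show what grows at those sites.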